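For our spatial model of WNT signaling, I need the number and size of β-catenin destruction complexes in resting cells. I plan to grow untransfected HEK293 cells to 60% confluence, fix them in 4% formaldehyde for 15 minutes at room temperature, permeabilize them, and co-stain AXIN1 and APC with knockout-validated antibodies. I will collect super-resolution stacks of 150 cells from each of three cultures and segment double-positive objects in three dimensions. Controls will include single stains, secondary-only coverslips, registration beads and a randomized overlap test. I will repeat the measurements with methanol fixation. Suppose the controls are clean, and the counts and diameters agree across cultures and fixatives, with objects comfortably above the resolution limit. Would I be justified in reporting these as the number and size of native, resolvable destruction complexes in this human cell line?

Your design answers most of the usual objections to puncta. Untransfected cells avoid the condensates that excess AXIN1 produces, and knockout validation makes off-target staining unlikely. Single stains, beads and randomization cover bleed-through, misalignment and chance overlap. Formaldehyde crosslinks while methanol precipitates, so they would hardly manufacture objects of matching number and size. I would believe that these structures exist in your living cells.

Are they all destruction complexes, though? AXIN1 and APC can also meet at activated WNT receptors, but with no added ligand that contribution should be small. The harder alternative comes from the cells themselves. HEK293 was transformed with adenovirus DNA and still makes the viral protein E1B-55K, which accumulates in a large cytoplasmic body and sequesters host proteins, most famously p53. It also binds WTX, or AMER1, a partner of both APC and AXIN1. That gives your two markers a plausible route into a viral protein deposit, without any transfection on your part, though labs differ on whether they see such AXIN1/APC bodies.

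Such a deposit would contain authentic AXIN1 and APC, survive both fixatives and recur in all three cultures, passing every check you describe. It would also be comfortably resolvable, whereas an individual complex of a few proteins might not be. If each cell had only a few resolvable objects, one or two deposits could dominate your counts and diameters. Even among many objects, a body five times wider than the others would have the volume of 125 of them. Your model could then concentrate β-catenin degradation at a site that merely stores the machinery, or that ordinary human cells lack.

I cannot tell how much of your signal this explains, and it may be none, but I would withhold the label “native destruction complexes” for now. Add an E1B-55K co-stain, and repeat the measurement in a line with intact WNT regulation and no adenoviral genes, such as RPE-1. If objects free of E1B-55K remain and have counterparts there, report that population as your estimate. Until then, you have measured AXIN1/APC-positive bodies in HEK293.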